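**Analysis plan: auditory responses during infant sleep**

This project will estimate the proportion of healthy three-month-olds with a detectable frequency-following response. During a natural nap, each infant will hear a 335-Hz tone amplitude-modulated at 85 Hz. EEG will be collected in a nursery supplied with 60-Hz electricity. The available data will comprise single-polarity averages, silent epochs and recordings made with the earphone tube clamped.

Scoring 335 Hz alone could understate the proportion, because healthy listeners sometimes respond detectably only at a sideband, here 335 ± 85 Hz. We will therefore classify infants as responders if either 250 or 335 Hz passes, omitting 420 Hz as a mains harmonic.

Passing requires a power ratio above 4.05 against the mean of 20 adjacent uncontaminated bins (0.05/2). Control recordings will be scored identically. "Not detected" will require failure at both frequencies. Because the benefit in infants is uncertain, we will also report sideband-only cases separately.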